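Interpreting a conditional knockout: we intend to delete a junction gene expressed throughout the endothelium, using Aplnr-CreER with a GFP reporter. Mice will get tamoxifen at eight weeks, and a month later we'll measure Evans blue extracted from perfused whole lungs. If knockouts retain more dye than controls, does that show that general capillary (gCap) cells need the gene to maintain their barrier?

You'd be tracing a whole-organ outcome to the cells that your tool hits most often. But a tool acts wherever it reaches, and the most numerous targets needn't be the most vulnerable. A small, sensitive group can produce the entire phenotype.

Your gene will also be at risk in any vein or artery where the driver is active. A few badly leaking venules could raise total dye, and you would blame capillaries that were intact. Whether that happens for your gene is unknown, but Lats1/2 deletion with this driver gives mostly venous lesions.

Aplnr-CreER favours gCap cells without being confined to them. Around 4% of labelled cells in sections are in veins and arteries, including large ones, and adjoining venules and arterioles are probably labelled as well. Your result would support a requirement somewhere in that lineage. Use a fixable tracer and sections to find which vessels leak.

If you then sort cells to look for a mechanism, regard CD31⁺ GFP⁺ as gCap-enriched. Try adding a CD157⁻ Kit-high gate, and accept it only if Slc6a2, Amigo2 and Gja5 fall relative to the parent population. Validate it in both genotypes, because injured gCap cells can lose identity markers and drop out of a Kit-high gate.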